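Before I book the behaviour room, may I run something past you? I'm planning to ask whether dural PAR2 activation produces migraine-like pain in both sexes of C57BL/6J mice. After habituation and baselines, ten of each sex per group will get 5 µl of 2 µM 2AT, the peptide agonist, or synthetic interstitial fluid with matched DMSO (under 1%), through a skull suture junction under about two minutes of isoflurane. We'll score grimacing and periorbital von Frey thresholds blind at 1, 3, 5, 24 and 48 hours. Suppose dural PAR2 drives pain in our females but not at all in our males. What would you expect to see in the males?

Grimacing and periorbital withdrawal report pain or sensitivity whatever the cause, so the question is whether anything besides PAR2 could move them in your males. Related peptides can activate Mrgpr receptors on sensory neurons and mast cells, but that generally takes roughly tens of micromolar. You are giving a potent PAR2 agonist at 2 µM, only 10 pmol in total, and it will be diluted further on the dura. Off-target activation or chemical irritation strong enough to produce hours of pain behaviour is unlikely.

The injection and anaesthetic could cause some early grimacing or tenderness, and repeated testing can shift thresholds. Your vehicle group shares all of these, along with the DMSO, so they should not create a treatment difference. Two minutes of isoflurane should also have worn off well before the first reading.

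I would expect your 2AT males to track the vehicle males throughout, with both near baseline apart from perhaps a small disturbance at 1 to 3 hours. The 2AT females should show lower thresholds and more grimacing than their controls, confirming that the peptide and delivery worked. Test the sex difference through the sex-by-treatment interaction, and go ahead and book the room.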